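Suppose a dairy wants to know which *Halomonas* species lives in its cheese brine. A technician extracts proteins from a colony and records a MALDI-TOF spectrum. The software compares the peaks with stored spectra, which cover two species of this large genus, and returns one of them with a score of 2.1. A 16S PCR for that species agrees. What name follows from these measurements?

First check whether the library contains the reported species' nearest relatives, and write "*Halomonas* sp." if it does not. This rule follows from how the score arises.

The peaks come largely from abundant, conserved proteins, especially ribosomal ones. A peak moves only when its protein's mass changes. Distant relatives have many shifted peaks and score badly, but a sister species can differ across roughly a tenth of its aligned DNA and retain enough peaks to reach 2.0.

The software returns the highest score among the entries present. The sister's own entry would usually win, but in its absence the familiar name does. Primer sites in 16S are also conserved, so PCR can agree for the same reason.

Naming the species therefore requires more variable characters. Build a bootstrapped tree from concatenated *groEL*, *recA* and *gyrB*, including type strains and confirmed isolates, and require membership of a species' cluster. Resolve doubts by two-way average nucleotide identity, using 95–96%.

Not every laboratory finds this error, so test your library with a sequence-confirmed nearest relative.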